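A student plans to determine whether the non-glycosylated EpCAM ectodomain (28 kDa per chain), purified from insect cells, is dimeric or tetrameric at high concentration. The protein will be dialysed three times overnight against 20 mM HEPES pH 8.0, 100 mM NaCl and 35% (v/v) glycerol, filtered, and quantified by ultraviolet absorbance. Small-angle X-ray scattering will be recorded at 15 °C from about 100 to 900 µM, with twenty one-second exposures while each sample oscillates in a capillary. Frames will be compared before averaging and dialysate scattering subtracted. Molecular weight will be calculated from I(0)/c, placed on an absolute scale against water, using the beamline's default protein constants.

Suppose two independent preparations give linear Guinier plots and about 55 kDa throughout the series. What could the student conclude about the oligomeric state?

A mass of 55 kDa matches two chains neatly, but it depends on the contrast assumed in converting I(0)/c. Forward scattering scales with mass times the square of the electron density difference between protein and solvent. The default constants assume a dilute aqueous buffer. Subtracting dialysate removes the solvent's own scattering, and water calibration fixes the intensity scale, but neither corrects that contrast.

As rough figures, protein has 0.44 electrons per cubic ångström, water has 0.334, and 35% glycerol has 0.365. The contrast therefore falls from about 0.105 to 0.075, and its square is approximately halved. The calculated mass will be about half the true value, which is exactly the factor separating dimer from tetramer. Preferential hydration in glycerol affects the precise correction, but is unlikely to cancel it. Both preparations would share this error at every concentration, with perfectly linear Guinier plots.

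Glycerol could also favour self-association itself, since it tends to stabilise compact, associated states. That would not invalidate a properly corrected mass, but it does limit the conclusion to this buffer. The constant apparent mass suggests that one state predominates over the range measured.

The student should not conclude that the protein is dimeric. An apparent 55 kDa corresponds to roughly 110 kDa here, so the likeliest reading is a tetramer, whereas a true dimer would appear at around 28 kDa. The mass should be recalculated using the dialysate's measured density and composition and the protein's partial specific volume, or calibrated against a known protein dialysed into the same buffer. The radius of gyration and a mass from the Porod volume or volume of correlation would provide checks independent of the absolute intensity scale. A series with little or no glycerol would then show whether the tetramer persists in ordinary buffer.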